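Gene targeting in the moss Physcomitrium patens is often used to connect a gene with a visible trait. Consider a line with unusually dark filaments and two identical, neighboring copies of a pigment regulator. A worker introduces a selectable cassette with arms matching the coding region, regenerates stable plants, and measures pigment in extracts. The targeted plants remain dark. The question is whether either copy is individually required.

Such collections arise through recombination, selection, and regeneration, none of which guarantees equal representation of the two knockouts. One class may dominate completely, leaving the copy responsible for the color intact in every plant. Uniform pigmentation therefore cannot establish redundancy.

Assign each insertion before interpreting the extracts. Amplify from the cassette to unique sequence outside the duplication for the first copy, and to the junction between repeats for the second. Verify that the duplication persists. Detecting one intact and one interrupted gene does not reveal which is which. Count only independent transformants, and compare the two classes directly if both occur.

When a class is missing, change the approach. A homology arm anchored in sequence unique to that position is reasonable, although success is not assured. Meanwhile, compare reporters driven by each copy's upstream region with a promoterless control, checking that growth is similar. Higher activity implicates a copy, whereas necessity can be shown only by disrupting it.

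Evidence for severe skew is limited and comes from bacteria, so mapping must establish whether it affects a given moss locus. Failure to recover a mutant does not show that it is lethal.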